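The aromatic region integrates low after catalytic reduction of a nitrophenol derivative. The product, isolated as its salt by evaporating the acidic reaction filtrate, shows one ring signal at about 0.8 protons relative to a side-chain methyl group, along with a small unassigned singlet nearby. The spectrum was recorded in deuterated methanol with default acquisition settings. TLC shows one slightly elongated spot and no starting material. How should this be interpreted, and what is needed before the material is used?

The likeliest explanation is a measurement effect, but the extra singlet means you should exclude a ring-substituted impurity before using the material. Aromatic protons often relax more slowly than methyl protons, so a short default delay can give an integral of 0.8. Also, positions ortho or para to the hydroxyl and amino groups can exchange with deuterated methanol when acid is present, which selectively shrinks a signal.

Make a fresh sample in DMSO-d6 and record it with a 30 second relaxation delay, careful phasing and baseline correction. Check against a second side-chain signal in case something lies under the methyl. If the integral returns to 1.0, the deficit was relaxation or exchange. Rerunning the original tube with the long delay separates the two, since an exchanged signal stays low or falls further.

If the deficit persists and your acid was HCl, suspect ring chlorination. One possible route is that the intermediate hydroxylamine rearranges in acid and captures chloride, removing one ring proton and sometimes leaving its neighbor as a singlet. Your numbers could then mean up to about 20% impurity. Capture of water or alcohol solvent is also possible. TLC won't settle this, because amine salts streak and similar anilines often run together.

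Run positive-ion LC-MS on a 15 to 20 minute gradient, using material that has never been in deuterated solvent. Chlorination gives a 3:1 pair at +34 and +36, while hydroxylation gives +16. An HSQC will show whether the singlet belongs to an aromatic CH.

With correct integrals and about 95% purity or better, go ahead, allowing for residual acid and solvent when you weigh it. If the impurity is real, remove it by recrystallizing the salt from alcohol and ether or by preparative HPLC, because it will probably react alongside your amine. Next time, hydrogenate in neutral solvent and filter directly into the acid, which avoids these side reactions while protecting the air-sensitive aminophenol. If you need acid for solubility, use acetic acid, which supplies no chlorine.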